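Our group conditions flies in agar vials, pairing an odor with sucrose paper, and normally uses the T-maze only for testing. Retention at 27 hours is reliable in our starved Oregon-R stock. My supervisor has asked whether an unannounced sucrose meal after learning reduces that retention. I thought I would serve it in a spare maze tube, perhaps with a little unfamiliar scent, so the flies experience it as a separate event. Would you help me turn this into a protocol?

Leave out both the maze tube and the scent, since either could hide the effect you want to measure. Sugar eaten in maze tubes tends to spare the memory, and sugar paired with a novel odor spares it even in a vial. Use clean vials resembling the starvation housing. You do not need to distinguish the meal from training, because vial-trained flies also lose learned approach after sucrose in vials.

First, standardize the housing on both sides of training. Use 25 ml vials holding 3 ml of 1% agar and a strip of filter paper, kept at roughly 23°C and 60% humidity.

Next, make exposure vials to the same recipe, using stock that has never held your training odors. Line half with paper coated in dried sucrose and half with uncoated paper.

Train reciprocal sets, rewarding a different member of the odor pair in each. After three hours, tip the flies into the exposure vials for five minutes. Anything from two to ten minutes should serve, so the setting deserves more care than the stopwatch. Run sugar and control groups together, reversing the order on successive runs, and then put them back on sugar-free agar.

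At 27 hours, count their choices in the maze. Take the rewarded-odor count minus the other count, over the total, and average the reciprocal sets. Gather ten or more of these averages per condition, checking that the handled controls retain their preference.

To address fullness, also run flies given ordinary food for five minutes and flies given sucrose three hours ahead of training. Neither treatment should reduce retention.

Tell your supervisor that a lower score means weaker expression of a memory that may still exist. Support for the procedure is limited to one laboratory, sucrose reward and about a day. The vial's essential feature is unknown, so compare any replacement container directly with housing vials.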